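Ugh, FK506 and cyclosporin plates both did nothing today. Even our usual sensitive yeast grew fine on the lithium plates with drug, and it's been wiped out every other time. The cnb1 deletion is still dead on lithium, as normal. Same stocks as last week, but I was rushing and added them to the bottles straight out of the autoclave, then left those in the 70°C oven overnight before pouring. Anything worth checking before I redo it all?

The heat almost certainly destroyed both drugs. Near-boiling agar followed by a night at 70°C is harsh treatment, and it explains why they failed together. The dead cnb1 deletion shows that the lithium is still doing its job, so you can go straight to repouring.

1. Make fresh medium with the same lithium concentration and cool it to 50 to 55°C in a water bath.
2. Bring the stocks to room temperature and check that they are fully dissolved. Add your usual doses, swirl well and pour straight away. If you need to hold agar molten, do it before adding drug.
3. Spot the sensitive strain and cnb1 on lithium with vehicle, lithium with each drug, and plain medium. The sensitive strain should look like cnb1 on the drug plates again.

If the full experiment is big, test the stocks first by spreading a thin lawn of the sensitive strain on a drug-free lithium plate and adding paper discs with a few microlitres of each stock or solvent alone. Zones of inhibition around the drug discs after about two days mean the stocks are fine.

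Only if that test or the new plates fail would I make fresh stocks and restreak the strain from the freezer. Bin any leftover plates from the overheated batch so nobody uses them by mistake.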